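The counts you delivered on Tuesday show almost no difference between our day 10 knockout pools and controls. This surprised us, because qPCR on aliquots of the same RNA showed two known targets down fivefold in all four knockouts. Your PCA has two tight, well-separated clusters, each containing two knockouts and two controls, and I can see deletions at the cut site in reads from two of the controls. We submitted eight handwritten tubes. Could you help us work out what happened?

It looks very likely that two knockouts and two controls were swapped. That would explain the mixed clusters and the deletions in controls, and it would cancel the differences between groups. Since your qPCR was correct, the swap probably happened after those aliquots were taken, in labelling or reading the tubes, plating, or the sample sheet.

The quickest test is to genotype all eight from the reads at the cut site and check your two qPCR targets in the counts. The two controls with deletions should cluster with two edited knockouts, all with low target expression. The other four should have only wild-type reads. Contamination is unlikely, as it would tend to give intermediate samples.

Please send us your sample list, the cut coordinates, the target names and any photos of the tubes. We'll compare them with our intake records, plate map and index assignments, and any tubes we still hold.

If genotype and clustering agree, we can relabel by genotype, document the correction and rerun the analysis without resequencing. Any paired analysis will need the exact replicate identities traced too. If coverage at the cut is too thin, RT-PCR and Sanger sequencing of the leftover submitted RNA should settle it. Keep your own aliquots frozen in case any libraries need remaking.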